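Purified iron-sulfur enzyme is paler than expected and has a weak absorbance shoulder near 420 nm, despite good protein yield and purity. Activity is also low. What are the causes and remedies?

Most likely much of your protein lacks its clusters, either because they were never inserted or because they were lost during purification. Pellet colour is a rough guide, but comparing A420/A280 and activity after a quick, strictly anaerobic miniprep will tell you more.

1. Expression outran cluster assembly. This is likeliest given the good yield, especially if the miniprep is also pale. In E. coli, use an iscR deletion strain or coexpress the isc or suf operon. Add about 1 mM each of ferric ammonium citrate and cysteine, and induce gently at 18 to 25 °C, preferably anaerobically.

2. Oxygen destroyed the clusters. If the miniprep is browner, work anaerobically from lysis onward, with 2 mM DTT if the resin tolerates it.

3. The buffers stripped iron. If colour fades during purification, omit EDTA, stay near pH 8 and remove imidazole promptly, or switch to a Strep tag.

Dithionite also bleaches the 420 nm band, so desalt anaerobically before judging the spectrum. Measure iron with ferene and sulfide with methylene blue, expecting four of each per [4Fe-4S] cluster.

To rescue this batch, incubate it anaerobically with 5 mM DTT, slowly add a slight excess of ferrous iron and sulfide over the empty sites, leave for a few hours and gel filter. Judge success by activity, since iron sulfide precipitates are also brown. If iron recovers but activity does not, look for a missing cofactor or maturase.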